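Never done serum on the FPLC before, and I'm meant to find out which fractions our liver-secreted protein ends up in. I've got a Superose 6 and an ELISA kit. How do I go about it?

Run a small serum sample in a physiological buffer, collect across the whole run, and assay the fractions by ELISA. Assuming a 10/300 column, equilibrate with two column volumes (about 50 mL) of filtered, degassed PBS, pH 7.4. Leave out detergent, which disrupts lipoproteins. Use fresh serum if possible, since freezing can alter them too. Spin it at 10,000 g for 10 minutes at 4 °C, mix back any floating fat if you care about the largest lipoproteins, and avoid the pellet. Inject 200 µL at 0.3 to 0.5 mL/min, within the column's pressure limit, and collect 0.5 mL fractions from 6 to 24 mL.

First check that the ELISA will be sensitive enough, because the column dilutes each peak roughly 10 to 20 times. Start with fractions diluted 1:2 in kit diluent, or further for an abundant protein, and give the standards the same buffer mix. The 36 fractions fit on one plate in duplicate, with standards and diluted starting serum.

The UV trace will be dominated by albumin, so locate the lipoproteins with a cholesterol assay on the same fractions. Expect VLDL near the void at about 8 mL, then LDL, then HDL just ahead of albumin at roughly 16 to 18 mL. If you have purified protein, run it separately. Earlier elution in serum suggests a complex, but confirm any apparent lipoprotein association by apoB or apoA-I pulldown, since oligomers can elute in the same place.

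Add up the protein across the fractions and compare it with what you loaded. If recovery is below about 70%, try low-binding tubes containing a little BSA, and test whether mild detergent in the ELISA unmasks it. For weak signals, load up to 500 µL. If everything lands near albumin, a Superdex 200 will resolve that region better. Serum fouls columns, so finish the series with a 0.5 M NaOH clean, water and 20% ethanol.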